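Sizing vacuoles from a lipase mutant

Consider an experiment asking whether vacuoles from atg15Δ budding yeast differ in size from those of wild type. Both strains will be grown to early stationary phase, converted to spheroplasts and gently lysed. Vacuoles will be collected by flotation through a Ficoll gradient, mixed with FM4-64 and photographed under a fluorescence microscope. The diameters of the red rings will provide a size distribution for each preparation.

Stain these preparations directly and image them within minutes. FM4-64 inserts into membranes exposed to the solution and becomes much more fluorescent there, and the membrane of an isolated vacuole is exposed from the moment dye is added.

Timing needs more thought in intact yeast, where the dye must travel from the cell surface. That trip reportedly takes longer in early stationary phase than during logarithmic growth. Early stationary atg15Δ cells also lag behind wild type, leaving many incompletely labelled after 3 h. Work on such cells therefore starts with a 3 h chase and a check of every strain. Here the cells are broken before staining, so there is no transport step to wait for.

1. Keep the freshly isolated vacuoles on ice. Use the same buffer for both strains, since osmotic differences alter vacuole size.

2. Dilute the preparations to similar concentrations, low enough for individual vacuoles to lie apart. Use wide-bore tips to limit shearing.

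3. Add FM4-64 to a few micromolar, using the same concentration throughout. Mix gently and leave for a few minutes in the dark.

4. Mount the suspension with a spacer so that the coverslip does not flatten the vacuoles, and let them settle.

5. Collect fluorescence and transmitted-light images with fixed settings. The dye also stains contaminating membranes, so apply one rule for excluding debris and clumps to both samples.

6. Measure each intact ring at its widest focal plane. Repeat with independent preparations, and describe the results as sizes of isolated vacuoles.

Holding these fragile organelles for hours would merely give them time to deteriorate. Give the wild-type and atg15Δ preparations the same brief stain, and photograph each as soon as it has settled.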